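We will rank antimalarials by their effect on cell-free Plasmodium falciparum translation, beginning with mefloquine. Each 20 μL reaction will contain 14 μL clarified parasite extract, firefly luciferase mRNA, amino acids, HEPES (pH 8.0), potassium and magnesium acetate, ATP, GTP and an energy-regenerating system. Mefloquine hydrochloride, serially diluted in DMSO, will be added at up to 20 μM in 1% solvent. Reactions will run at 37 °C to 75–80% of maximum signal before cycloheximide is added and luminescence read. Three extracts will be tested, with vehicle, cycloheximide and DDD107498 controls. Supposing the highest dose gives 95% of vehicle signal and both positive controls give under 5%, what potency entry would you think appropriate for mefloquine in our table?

Enter mefloquine as "IC50 > 20 μM; no appreciable inhibition (95% of vehicle at 20 μM)". It belongs below every compound with a measurable IC50, tied with any others that are inactive over the same range.

A 5% drop is within the usual scatter of a lysate luciferase assay, and with nothing approaching half inhibition there is no curve to fit or extrapolate. Cycloheximide and DDD107498 both leaving under 5% shows that the signal depends on translation and that the extracts respond to inhibitors. Stopping before the plateau also means that slowed translation would register as less light.

With a lipophilic drug diluted from DMSO, it is natural to wonder whether it stayed in solution. To hide real potency, most of the dose would have to precipitate. However, 20 μM is only about 8 μg/mL of the hydrochloride, whose solubility in water is roughly in the millimolar range. Solubility is lower at pH 8.0, but the piperidine nitrogen is still mostly protonated, and the 1% DMSO and protein-rich extract help keep the drug dispersed. Even if some did precipitate, a saturated solution would remain. Mefloquine inhibits parasite growth at roughly tens of nanomolar, so just a tenth of your top dose would still be around a hundred times that concentration. An inhibitor of comparable potency against translation would be obvious, so precipitation is not a credible explanation for this result.

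Report the bound together with the mean and spread across the three extracts. The entry describes direct activity against translation in this assay, and is fully compatible with mefloquine being a potent antimalarial in intact parasites.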